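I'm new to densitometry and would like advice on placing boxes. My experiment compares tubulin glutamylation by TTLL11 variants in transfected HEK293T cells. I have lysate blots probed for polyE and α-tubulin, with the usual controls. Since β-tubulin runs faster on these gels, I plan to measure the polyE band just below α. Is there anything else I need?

Best answer: You need a β-tubulin antibody, ideally on the same membrane. The band just below α may be an unidentified TTLL11 substrate that runs above β. It stays glutamylated when mutations impair microtubule binding, so measuring it makes defective variants look active. Control subtraction won't remove it, because it depends on active TTLL11.

Box α, the middle band and antibody-confirmed β separately, then use β polyE over total tubulin as your readout. The evidence is qualitative, so check with binding-defective I594W, in which β signal should fade while the middle band remains.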